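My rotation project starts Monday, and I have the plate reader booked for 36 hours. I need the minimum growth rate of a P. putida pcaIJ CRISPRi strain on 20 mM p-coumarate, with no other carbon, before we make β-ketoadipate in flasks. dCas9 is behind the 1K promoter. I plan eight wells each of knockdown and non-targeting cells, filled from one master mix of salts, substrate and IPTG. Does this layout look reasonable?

Accepted answer: The replication is fine, but take the IPTG out of your master mix. Cells induced from the outset bottom out at nearly twice the growth rate of cells induced just after growth starts, so you would miss much of the slowdown available.

Inoculate first thing Monday, adding eight knockdown wells that will never receive inducer. Start watching the trace well before hour eight. When it reaches an OD600 of about 0.05, pipette in IPTG to a final 0.25 mM. For 198 µL of culture, that is 2 µL of a 25 mM stock.

Let it run overnight, since you need about seven hours before the slowdown can be judged. Then slide a short window along the log-transformed curve, take the slopes, and set the dip against the controls at comparable OD. Don't mistake the final plateau for your minimum, and don't worry when all the wells finish at the same density.

The delay also increases β-ketoadipate yield. When you move to flasks, use 40 mM substrate and induce as OD passes from 0.10 to 0.12.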